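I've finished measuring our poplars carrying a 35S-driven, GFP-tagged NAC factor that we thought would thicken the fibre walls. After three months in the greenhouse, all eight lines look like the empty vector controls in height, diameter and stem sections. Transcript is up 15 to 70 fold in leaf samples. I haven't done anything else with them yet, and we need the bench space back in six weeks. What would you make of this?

I wouldn't call this a negative yet, because leaf transcript doesn't show that the protein is present or active in developing fibres.

This week, blot for GFP in developing xylem scraped from your three best lines and a control, and run qPCR on the same tissue. A leaf blot could mislead, since some constitutively transcribed factors are degraded in leaves yet accumulate where their native gene is active. Look for nuclear GFP in fresh sections too, using the control to judge lignin autofluorescence.

Low stem transcript would argue for a xylem promoter. Transcript without protein suggests turnover or a construct fault, so check the reading frame and try 50 µM MG132 on fresh stem slices for about six hours, beside a DMSO control. A band only with MG132 points to proteasomal turnover. If the full-length fusion is there without treatment, measure likely targets such as the MYB46 homologues and secondary wall cellulose synthases. If those are unchanged, the tag may be interfering, especially next to the C-terminal activation region. Comparing tagged and untagged versions on a target promoter reporter in N. benthamiana will test that.

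You could also have missed a modest effect, so measure wall thickness blind in matched internodes, if you only inspected the sections. If the fusion is active and the walls are unchanged, this NAC may not be limiting, and a knockout or dominant repressor would tell you more.

Before giving up the bench, freeze xylem, fix stem segments and dry some wood for composition. Start cuttings of the best lines now so that they root in time.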